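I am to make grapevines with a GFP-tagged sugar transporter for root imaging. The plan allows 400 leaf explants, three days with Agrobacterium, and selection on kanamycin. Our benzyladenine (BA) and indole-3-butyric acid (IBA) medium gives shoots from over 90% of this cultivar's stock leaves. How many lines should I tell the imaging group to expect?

My only number describes tissue that skips most of the procedure. Performance measured that way can be a poor guide to the few cells that go through everything. Stock leaves face neither infection nor kanamycin, so I could promise dozens of lines, deliver none, and wrongly blame the transporter.

One cultivar behaves just so on IBA, even at higher doses, yet makes some transgenic shoots with indole-3-acetic acid (IAA). The reason is unknown. I'll quote eight confirmed plants at best, about 2%, and possibly none.

First I'll re-screen both auxin type and dose on inoculated explants under selection. I'll use 2.5 mg/L BA with 0.3, 0.4 and 0.5 mg/L IAA, plus a small control on our medium. The middle dose is the best bet, on slender evidence. Each set stays on its combination from preculture through shoot formation, and I'll compare independent fluorescent shoots per inoculated explant.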